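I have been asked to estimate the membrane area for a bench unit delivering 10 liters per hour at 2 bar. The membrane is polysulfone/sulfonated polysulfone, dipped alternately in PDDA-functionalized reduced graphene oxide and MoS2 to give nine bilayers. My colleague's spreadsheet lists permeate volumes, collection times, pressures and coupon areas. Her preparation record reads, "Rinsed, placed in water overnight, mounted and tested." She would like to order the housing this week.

What catches my eye is that these coupons went from rinse to storage without any drying. On this support, such coatings can partly float away. If I simply average her numbers, I may be sizing the unit around patches of exposed support.

I need fresh coupons, given 10 minutes at 60 °C after the last rinse and only then put in water. I will use a timer, since a fully dehydrated support loses its permeability. With her nanosheet polycation, I expect the short treatment to cost about a fifth of the flow, and the design must allow for that.

The case for this treatment rests on visual observation, so I will soak undried coupons alongside and look for brown flakes and gaps. I will also check that steady-state polyethylene glycol rejection is unchanged by storage.

For coupons that pass, permeability is volume/(area × time × pressure). With that in L/m²/h/bar, the clean-water area in square meters is 10/(2 × permeability). The housing order should wait for that figure.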